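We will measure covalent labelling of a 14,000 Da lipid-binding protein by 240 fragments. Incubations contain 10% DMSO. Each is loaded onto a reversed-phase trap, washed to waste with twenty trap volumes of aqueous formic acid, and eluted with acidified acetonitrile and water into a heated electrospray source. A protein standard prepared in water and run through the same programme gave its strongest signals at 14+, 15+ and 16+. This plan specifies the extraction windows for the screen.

We will use the charge states found with the standard.

A different choice can be needed when DMSO enters the spray with the protein. At roughly 5–15%, it can lower the charge of even an acid-unfolded protein, by two or three near the top of that range, although findings vary among laboratories. Here the wash sends DMSO to waste while the protein remains on the trap. Samples and standard therefore reach the source in the same eluent, and no correction applies.

Windows will be centred using m/z = M/z + 1.007. For unmodified protein, this gives 1001.0 at 14+, 934.3 at 15+ and 876.0 at 16+. For each labelled form, we will add the expected adduct mass to M and repeat the calculation. We will sum the three signals for each form and report labelled signal as a fraction of the total.

As routine quality control, we will inspect the full spectrum of the first vehicle well, confirming that its tallest peak is included and that neither neighbouring trio gives a greater sum.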